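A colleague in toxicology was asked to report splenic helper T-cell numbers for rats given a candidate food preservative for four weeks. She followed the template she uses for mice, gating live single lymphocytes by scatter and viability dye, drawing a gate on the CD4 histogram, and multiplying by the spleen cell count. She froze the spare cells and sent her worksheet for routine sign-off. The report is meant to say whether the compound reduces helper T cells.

The worksheet should not be signed off as a T-cell count. Its CD4 gate also admits marginal zone B cells. These lack CD4 in mice, but in rats most are positive and the population is large. The reported numbers will therefore be too high, and a compound that shrinks the marginal zone could appear toxic to helper T cells. Tightening the gate will not solve this, because nearly half of these B cells are about as bright as the T cells themselves.

The essential correction is to require a T-cell marker. I recommend restaining the saved cells as follows.

1. Stain for viability, CD3 or TCRαβ, CD4, CD45RA, HIS57 and CD11b/c. Give CD4 its own channel, and do no CD4 bead enrichment, which would be expected to collect the B cells too.

2. Define helper T cells as live singlets positive for both CD4 and CD3 or TCRαβ. Multiply their fraction of all live cells by the original live spleen count. Note that thawing may alter proportions, and handle all groups alike.

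3. Count marginal zone B cells separately as CD45RA-positive, HIS57-bright events, without any CD4 exclusion. Do not substitute CD1d brightness, which macrophages and dendritic cells share.

4. Overlay CD4 histograms for T cells, marginal zone cells and follicular cells. The follicular population should be largely negative. Then display the original gate against CD3 and CD45RA to see what it contained.

5. If the B-cell staining seems spurious, repeat it with an independent CD4 clone, remove CD11b/c-positive and OX-62-positive events, and examine both the HIS57 gate and an IgM-high, IgD-low gate.

6. Compare dose groups for each cell type separately.

No fixed correction factor should be applied to the old figures. The pattern has not been established across all strains and ages, and treatment could change the B-cell contribution in each animal.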